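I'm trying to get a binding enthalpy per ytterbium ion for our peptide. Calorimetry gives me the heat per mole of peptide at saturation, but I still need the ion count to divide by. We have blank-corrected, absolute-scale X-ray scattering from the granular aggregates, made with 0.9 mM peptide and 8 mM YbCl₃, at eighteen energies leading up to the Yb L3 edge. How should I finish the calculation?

Get your divisor from a sphere model containing water, peptide·Ybₓ and an independent YbCl₃ phase. At your salt excess, aggregates may gather unbound ytterbium that no matched blank removes. A single-phase sphere calls it all bound, potentially shrinking your per-ion enthalpy about tenfold.

Refine x and each solute's density and volume fraction within realistic limits, writing the ytterbium number density as x times that of the complex plus that of the salt. Divide your heat by x only. Scattering leaves this partition ambiguous, so check washed aggregates by ICP-OES and ultraviolet absorbance.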